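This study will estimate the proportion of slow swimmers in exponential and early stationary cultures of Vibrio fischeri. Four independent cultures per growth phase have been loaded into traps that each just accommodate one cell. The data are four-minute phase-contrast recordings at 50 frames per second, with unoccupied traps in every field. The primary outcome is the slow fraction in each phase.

The conventional analysis splits whole-recording scores into two populations, which overcounts slow cells when trapped swimmers alternate between active and quiet periods. We will therefore calculate intensity SD in sliding five-second windows, normalized to unoccupied traps. If pooled values are bimodal, the intersection of two weighted Gaussian components will define the slow state. The primary outcome will count cells occupying that state in over 90% of windows, a provisional cutoff we will vary. Switching cells, persistently fast cells and mean time spent slow will be reported separately, with the observation time.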